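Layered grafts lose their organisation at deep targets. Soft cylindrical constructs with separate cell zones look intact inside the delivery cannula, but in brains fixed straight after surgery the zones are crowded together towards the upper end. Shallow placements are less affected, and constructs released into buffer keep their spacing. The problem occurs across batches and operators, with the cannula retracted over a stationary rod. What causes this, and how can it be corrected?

The likeliest cause is tissue and fluid entering the open cannula during descent and compressing the construct upwards against the rod. A deeper track can admit more material, whereas buffer offers no resistance, which fits both observations. Retraction then deposits an already shortened graft.

Test this by lowering a loaded cannula to full depth in fresh cadaver brain, removing it without deploying, and examining the contents. Crowded zones or a plug at the tip point to insertion damage. If so, close the tip with a breakaway sheath:

1. Heat-seal one end of thin polymer tubing that just fits over the cannula and is long enough to grip above the skull. Trim the seal to 0.5 mm and make three lengthwise cuts through it, to vent air and let it tear.
2. Load the construct without air bubbles, slide on the sterile sheath and lower to full depth.
3. Fix the cannula, pull the sheath up with forceps to break the seal, then retract both over the stationary rod.

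The sheath widens the track and may need adjusting for your cannula, so check in a gel phantom that it survives descent and opens with a gentle pull. Alternatively, insert a guide closed by a flush obturator, withdraw the obturator slowly, transfer the construct to the tip, and retract the guide over the fixed rod.

If the construct survives the insertion test, the damage occurs during release. Wall friction can carry it upwards against the rod, particularly after a longer wait in the cannula, so load just before use and increase the clearance slightly. Also film the rod to confirm that it stays fixed relative to the skull. Uncover the whole construct and wait a few minutes before lifting the assembly, to limit suction and reflux. A stiffer supporting shell is the fallback.

Validate the change by comparing zone spacing before loading and immediately after deep placement, using identically fixed, unimplanted constructs to allow for shrinkage.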